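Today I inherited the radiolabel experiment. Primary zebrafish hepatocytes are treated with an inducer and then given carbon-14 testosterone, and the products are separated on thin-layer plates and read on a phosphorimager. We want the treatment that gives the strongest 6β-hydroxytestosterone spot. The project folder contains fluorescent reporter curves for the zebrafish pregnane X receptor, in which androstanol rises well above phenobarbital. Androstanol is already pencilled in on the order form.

Order both compounds, and choose only after running full dose series in the hepatocytes. I can trust the fluorescence curves for approximate dosing, but the taller curve need not give the darker spot. Hepatocytes might break down a steroid such as androstanol while reporter cells leave it intact, though this has not been demonstrated.

My working guess is actually that phenobarbital will yield roughly twice as much 6β product. Fish have no constitutive androstane receptor, yet phenobarbital induces in zebrafish cells at the millimolar levels where it activates the pregnane X receptor.

I therefore need androstanol doses on both sides of 20 μM, phenobarbital doses up to 3 mM, matched vehicle controls and a viability check, all with 48 hours of exposure. I will quantify the 6β spot alone, because unresponsive products would dilute the signal. Then I will normalize to protein and compare the fitted maxima. Since support for my guess is slim, those curves get the last word. If androstanol lags, replenishing it during exposure will test for depletion.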